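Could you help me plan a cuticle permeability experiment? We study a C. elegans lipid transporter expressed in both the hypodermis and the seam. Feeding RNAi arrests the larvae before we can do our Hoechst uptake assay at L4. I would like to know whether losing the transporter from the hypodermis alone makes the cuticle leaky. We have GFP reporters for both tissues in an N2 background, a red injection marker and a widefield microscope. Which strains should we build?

Express an intron-spaced hairpin from dpy-7syn1 in your existing background, and expect local knockdown. Systemic RNAi makes it tempting to assume that the adjoining seam will be silenced too, yet this design can strongly reduce hypodermal GFP while the seam stays bright. Avoid native dpy-7, which is weakly active in dividing seam cells and might silence them directly.

1. Assemble dpy-7syn1, an outron, a few hundred base pairs of sense exon, an intron spacer, the same fragment in antisense and the p10 3′UTR. Make GFP and transporter versions.
2. Inject the GFP version with your red marker, and examine both reporters at L4.
3. Fix each tissue's exposure on non-carrier siblings. Score carriers as absent, reduced or unchanged.
4. If only the hypodermis dims, compare dye uptake between carriers and non-carriers of the transporter version, using a similar array dose.

Keep the reporter test, because seam sparing rests on limited qualitative evidence and other labs do see spread from other tissues. Should the seam dim, repeat in a sid-1 mutant. Recovery indicates transport, while continued silencing suggests promoter leakage.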